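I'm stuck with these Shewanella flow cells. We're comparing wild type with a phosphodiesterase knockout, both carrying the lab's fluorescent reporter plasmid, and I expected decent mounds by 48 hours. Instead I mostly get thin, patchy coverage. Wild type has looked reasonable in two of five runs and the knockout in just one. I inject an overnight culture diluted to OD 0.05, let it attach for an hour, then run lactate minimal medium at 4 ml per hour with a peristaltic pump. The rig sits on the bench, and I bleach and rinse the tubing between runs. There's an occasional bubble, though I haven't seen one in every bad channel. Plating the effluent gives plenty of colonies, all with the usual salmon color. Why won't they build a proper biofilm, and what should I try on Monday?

My best bet is weak initial attachment, since both strains struggle and you're seeding few, stationary-phase cells. In order, I'd consider these causes:

1. Too few cells stick. Use exponential cells washed into flow medium at OD 0.1 to 0.2, and attach for an hour with the coverslip down and tubing clamped.
2. Residual bleach injures them, which live effluent doesn't exclude. Use fresh or autoclaved tubing, or rinse until a chlorine strip reads zero, then run medium overnight.
3. Bubbles or pauses strip the biofilm. Fit a bubble trap, prewarm the medium and keep pumping during imaging, because Shewanella detaches when oxygen suddenly drops.
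4. Growth is slow or variable. Hold the rig at 30°C and check the medium's trace minerals.

On Monday, run wild type through fresh tubing, comparing old and new inoculation methods in duplicate channels. Image just after starting flow, then at 4, 24 and 48 hours. Sparse cells from the start indicate attachment, cells that never divide suggest medium or temperature, and sudden bare tracks mean bubbles. If both methods work, suspect the old tubing.

Compare brightfield with fluorescence too, since plasmid loss can make a good biofilm look patchy. If coverage stays thin, try 0.02% casamino acids, and compare the strains by static crystal violet assay meanwhile.

If only wild type recovers, check whether your reporter is induced by c-di-GMP. The knockout could then express it more heavily, which might disrupt aggregation. Run the knockout with plain constitutive GFP alongside, and if mounds return, use that label for both strains and distrust the knockout's reporter readings.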